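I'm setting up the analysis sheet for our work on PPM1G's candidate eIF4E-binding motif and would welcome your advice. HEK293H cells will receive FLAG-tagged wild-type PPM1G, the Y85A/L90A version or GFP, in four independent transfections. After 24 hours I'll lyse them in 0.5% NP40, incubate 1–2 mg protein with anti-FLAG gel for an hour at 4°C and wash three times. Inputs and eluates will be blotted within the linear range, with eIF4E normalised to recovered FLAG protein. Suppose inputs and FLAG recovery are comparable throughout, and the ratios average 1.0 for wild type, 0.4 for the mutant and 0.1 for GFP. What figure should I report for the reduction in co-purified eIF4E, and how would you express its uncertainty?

Your GFP control shows how much eIF4E comes down without PPM1G. Since inputs and FLAG recovery are comparable, its 0.1 is on the same scale as the other ratios and can be subtracted from both. That leaves 0.9 for wild type and 0.3 for the mutant, which therefore retains one-third of the specific signal.

Bead saturation is worth sizing up. If bait makes up roughly 0.1–1% of the lysate, you are offering 1–20 µg to a typical 20 µL of gel that holds around 10 µg. The gel could fill, but it would sample free and eIF4E-bound bait alike, and you normalise to what is recovered. With equal recovery and linear blots, this should not distort the comparison.

Dissociation also competes with recovery. A complex lasting seconds would vanish during roughly ten minutes of washing, whereas one lasting an hour would mostly survive. A faster-dissociating mutant could therefore lose proportionally more. That would matter for inferring affinity or occupancy in cells, but it is part of what co-purification measures, and your wild-type signal is ten times background.

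I would report a reduction of about 67% in background-corrected, co-purified eIF4E, showing the uncorrected ratios alongside, which give 60%. For each independent transfection, calculate 100 × [1 − (mutant − GFP)/(wild type − GFP)] using its matched samples. Report the four values, their mean and a 95% confidence interval of the mean ± 3.18 × SD/2. For illustration, an SD of 10 percentage points would give about 51–83%, but your actual interval needs the individual values. Calculating it this way carries through the variation in all three samples and avoids treating the normalised wild type as an error-free group.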